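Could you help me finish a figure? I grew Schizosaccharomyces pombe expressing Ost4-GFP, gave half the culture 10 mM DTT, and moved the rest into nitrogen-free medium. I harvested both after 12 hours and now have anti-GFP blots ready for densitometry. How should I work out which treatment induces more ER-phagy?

You will need more than those blots. Vacuolar proteases release the free GFP, and DTT can inhibit them, so DTT could look weaker even if it sends more ER to the vacuole.

Repeat both treatments, with an untreated control, in fusion-defective fsc1Δ cells, where autophagosomes accumulate. By electron microscopy, count autophagosomes enclosing a membrane ring in more than 50 cells per condition. Rank by these double rings per cell, supported by imaging of vacuolar GFP in your original strain. Neither readout needs proteolysis. Report cleavage separately.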